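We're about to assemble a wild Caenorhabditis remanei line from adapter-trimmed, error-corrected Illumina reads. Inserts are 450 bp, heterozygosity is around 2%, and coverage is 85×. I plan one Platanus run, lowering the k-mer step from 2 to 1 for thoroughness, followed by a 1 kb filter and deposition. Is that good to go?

Sequencing errors would be most people's first worry, but your trimming and correction cover those. I'd look instead at trusting one untested setting to reduce two unlike copies to a consensus. Such a reduction can fail abruptly, probably because unresolved alternatives multiply and get written out individually.

With your line's alleles, that would produce a heap of short contigs. Your filter would sweep them away, and you'd deposit an incomplete genome without seeing why.

Even the change you propose can shatter an assembly, leaving it roughly 50% too long yet missing real sequence. Which step fails depends on the data, so try 1, 2 and 3, recording lengths at both 200 bp and 1 kb. Before filtering, map the reads to each, remove duplicates, and measure depth and SNPs per base. Low values with surplus length point to expansion, while locally high ones suggest collapse. Deposit a contiguous version whose size, depth and heterozygosity fit the raw reads' k-mer spectrum.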